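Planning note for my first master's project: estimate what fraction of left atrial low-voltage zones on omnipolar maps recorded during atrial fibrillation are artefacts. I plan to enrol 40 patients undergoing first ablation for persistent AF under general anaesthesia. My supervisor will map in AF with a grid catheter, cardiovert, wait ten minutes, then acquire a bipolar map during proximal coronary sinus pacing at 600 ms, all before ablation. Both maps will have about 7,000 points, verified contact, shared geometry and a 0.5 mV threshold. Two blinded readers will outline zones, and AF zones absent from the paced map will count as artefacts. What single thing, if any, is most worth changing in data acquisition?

Your design already deals with several ways the maps could disagree spuriously. Dense sampling, verified contact and shared geometry limit interpolation and registration errors, and mapping before ablation avoids lesion effects. Ten minutes is a reasonable wait after cardioversion, although longer-term electrical remodelling will persist.

Comparing omnipolar with bipolar voltage does introduce a mismatch, because bipoles under-read wavefronts travelling across them. However, with the same grid catheter and retained signals, you should be able to compare like with like afterwards. Similarly, 0.5 mV does not mean the same thing in both rhythms, but you can vary thresholds in analysis.

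What you cannot recover afterwards is how the tissue behaves when stressed in an organised rhythm. Your definition assumes that normal voltage during pacing at 600 ms means normal tissue. Yet myocardium with patchy fibrosis or poor coupling can conduct adequately at slow rates, then show delay, fractionation and low voltage when activated early. Such a region would be low in AF and normal on your paced map, exactly like healthy tissue whose AF signal was reduced by colliding wavefronts. Both readers would correctly apply your rule and call both artefacts.

That is a realistic possibility in persistent AF, where remodelling is often diffuse without dense scar. I cannot say what share of zones it would explain, and your two maps could not tell you either. The main risk is therefore that you overestimate artefact by including real, rate-dependent abnormality.

I would add a short-coupled extrastimulus to the coronary sinus pacing, about 30 ms above the atrial refractory period, and map that beat too. Because this takes time and may reinduce AF, do it after the 600 ms map, restricting it to the discordant zones and a normal comparison region. Report zones that deteriorate more than that region as rate-dependent, and only those that remain comparable as probable artefacts.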